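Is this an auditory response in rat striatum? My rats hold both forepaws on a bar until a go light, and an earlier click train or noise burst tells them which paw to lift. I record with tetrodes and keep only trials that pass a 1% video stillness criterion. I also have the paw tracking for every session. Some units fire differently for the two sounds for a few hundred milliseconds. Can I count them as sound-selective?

Not yet. A rat can pass that criterion while slightly shifting the cued paw, which could produce the same firing difference. Reference each paw's tracking to its position before the sound. Within each rat's kept trials, train a linear discriminant to identify the instruction from motion during the sound and the wait, then compare held-out accuracy with label shuffles. If it beats them, that rat's selectivity may reflect movement. Selectivity that also appears in rats with uninformative tracking supports your reading better, although ruling out isometric pressing takes electromyography.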